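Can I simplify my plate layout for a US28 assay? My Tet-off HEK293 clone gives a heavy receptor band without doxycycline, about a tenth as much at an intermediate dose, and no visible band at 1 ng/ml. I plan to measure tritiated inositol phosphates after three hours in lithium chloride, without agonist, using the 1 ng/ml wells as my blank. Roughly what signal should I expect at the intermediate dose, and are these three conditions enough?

Your proposed blank still carries the US28 gene. Tet-off promoters can leak, and US28 is active enough that amounts below a blot's detection limit can produce substantial signal. Subtracting those wells could remove real activity and would make full repression look complete by definition.

At your intermediate dose, plan on about half the full signal. Scaling by band intensity could put you fivefold too low. US28 behaves as if most of the protein were spare, probably because a little receptor nearly saturates the downstream machinery even without agonist.

I would expand the experiment as follows.

1. Add receptor-negative parental cells as the blank. This is the most important change to your layout.
2. Test zero doxycycline and a series spanning 1–1000 pg/ml. Fill in the region where protein falls fastest, which may be 10–100 pg/ml.
3. Harvest parallel wells for blotting. Use multiple exposures and diluted untreated lysate to quantify the fraction left, R. Record absent bands as below the detection limit.
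4. Express each well's inositol phosphate counts as a fraction of its total incorporated label.
5. Compute S = (doxycycline − parental)/(no doxycycline − parental), then graph S against R.
6. Read predictions from that graph, or fit S = R(1 + K)/(R + K). Here K is the relative expression at half the plateau, and 0.1 is a reasonable first guess. Check the bottom of the curve, where the equation may underestimate activity.

To confirm where the residual counts originate, check that a coupling-defective US28 gives only background. Also vary the time in lithium chloride, since running short of labeled substrate could compress your top readings.

Treat “about half” as provisional. It has a small evidence base and relies on semiquantitative blots of total protein, so your clone may differ. For a condition with zero US28 activity, use cells without the gene.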